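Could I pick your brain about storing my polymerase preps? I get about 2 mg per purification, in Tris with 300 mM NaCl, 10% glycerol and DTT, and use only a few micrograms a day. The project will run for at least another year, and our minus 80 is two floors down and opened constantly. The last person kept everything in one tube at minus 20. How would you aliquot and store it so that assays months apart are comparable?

I would snap freeze single-use aliquots, keep the main stock at minus 80, and bring up a month's supply at a time to hold at minus 20 in 50% glycerol.

- Mix the whole prep, add fresh DTT to 1 mM and measure the concentration. Aim for at least 1 mg/mL, since dilute protein sticks to plastic.
- Freeze about fifteen 100 µg portions in low-binding tubes in liquid nitrogen, and the remainder as 10 µg single-use references. Your present buffer is fine for this.
- Store them in a closed box at the back of the minus 80, where door openings matter little, with a few in another freezer as insurance.
- Each month, thaw one portion and mix in an equal volume of cold buffer containing 90% glycerol. It will stay liquid at minus 20, whereas 10% glycerol would freeze and thaw with every use. Use a freezer without automatic defrost.
- Make daily dilutions in buffer with 0.1 mg/mL BSA, and discard the leftovers.

Assay a reference aliquot beside each working tube when you start and finish it, using the same substrate batch. If activity falls by more than your replicate scatter, switch to weekly tubes. Compare every new prep against that reference too.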